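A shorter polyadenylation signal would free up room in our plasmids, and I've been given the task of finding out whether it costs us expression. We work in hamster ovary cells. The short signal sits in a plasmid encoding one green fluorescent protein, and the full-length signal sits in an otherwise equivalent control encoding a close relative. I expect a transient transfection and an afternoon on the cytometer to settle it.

I should put the very same GFP insert in front of both signals before measuring anything. Otherwise I'd be crediting the polyadenylation signal with whatever the proteins themselves contribute.

Family resemblance is no protection. In transiently transfected mammalian cells such as 293T, the GFP in pmaxGFP reads brighter and gives a higher percent positive than its close relative TurboGFP. Whether my pair differs in hamster cells is unsettled, so I won't assume they match or borrow a correction factor.

Could I avoid cloning by using percentages alone? They would probably be comparable if both green populations stood well clear of the negatives. But my question is how much each cell expresses, and comparing brightness needs a shared reporter regardless.

So I'll copy the control's insert into the short-signal plasmid and transfect the pair together, with a nonfluorescent plasmid to define background. Two days later I'll collect percent positive and mean positive intensity from intact cells. We'll switch to the short signal if that matched construct keeps up with the control on both.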